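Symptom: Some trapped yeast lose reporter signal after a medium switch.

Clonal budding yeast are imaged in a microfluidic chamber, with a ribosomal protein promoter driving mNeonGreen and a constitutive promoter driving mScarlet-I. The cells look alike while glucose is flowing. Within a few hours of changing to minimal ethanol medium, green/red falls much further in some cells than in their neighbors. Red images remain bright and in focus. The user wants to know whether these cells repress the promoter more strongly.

Likely cause: Suspect acidification first. Losing glucose sharply lowers the internal pH of only some cells. Although the two proteins have similar commonly quoted pKa values, those reported in yeast are about 5.4 for mNeonGreen and 4.0 for mScarlet-I. A cell near pH 5 could therefore show a roughly threefold lower ratio with unchanged transcription. That figure is only an estimate.

Check: Put constitutive versions of both proteins through the same switch. If green splits while red holds, the reporter's split does not establish repression.

Remedy: Rebuild the strain with the test promoter driving its only copy of mScarlet-I, and verify its response to a known stimulus. Normalize red to cell size. On a cytometer, divide red height by forward-scatter height in single, unbudded cells. In images, the analogous measure is total background-subtracted red divided by estimated cell volume. Validate that adaptation by confirming that the constitutive red control gives one peak.

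What will not help: Scaling to a control median leaves both groups in place, and exchanging the colors makes acidic cells look induced.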